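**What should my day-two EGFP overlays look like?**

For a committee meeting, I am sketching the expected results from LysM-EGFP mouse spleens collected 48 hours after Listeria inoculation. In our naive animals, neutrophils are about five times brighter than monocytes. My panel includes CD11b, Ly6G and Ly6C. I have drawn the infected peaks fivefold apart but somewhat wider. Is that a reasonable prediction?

**Best answer:** Draw them nearly on top of each other. Once splenic Listeria infection is established, neutrophils and inflammatory monocytes express similar amounts of EGFP, so your fivefold ratio should fall toward one. Lysozyme promoter activity can change with activation and maturity, which moves the peaks themselves. The evidence is limited and qualitative, so leave any exact overlap percentage off the slide.

To test the prediction, run naive and infected spleens at identical settings. Ignore EGFP while gating CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. Calculate the ratio of their EGFP medians in each mouse. For overlap, use shared bins, normalize each histogram to a total of one and sum the lower value in each bin.

If naive cells separate and the antibodies still resolve both infected populations, merged peaks are probably real. Compare each with its naive counterpart to learn whether monocytes brightened, neutrophils dimmed or both. Wherever they overlap substantially, call cells identified by EGFP alone myelomonocytic.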